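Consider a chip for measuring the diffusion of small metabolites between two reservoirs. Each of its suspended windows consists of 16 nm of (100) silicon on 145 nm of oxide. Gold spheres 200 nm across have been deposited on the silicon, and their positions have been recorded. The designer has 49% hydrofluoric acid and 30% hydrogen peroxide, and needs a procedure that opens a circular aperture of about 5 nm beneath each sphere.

Set the peroxide to about 20 mM while keeping the HF concentrated. This choice largely decides the shape of the aperture.

For thick wafers, one expects straight pores when the molar fraction [HF]/([HF] + [H2O2]) exceeds 0.7. A thin layer on oxide can fail even at 0.985. Near 0.15 M peroxide, large spheres travel across the film, cutting slits under 10 nm wide and up to micrometers long. The oxide probably stops their descent while surplus oxidant keeps lateral etching going.

Next, confirm that the sphere diameter exceeds 1.1 times the silicon thickness, as it does here. In dilute peroxide, such spheres detach and leave self-limited pores of 4–5 nm. At ratios of 0.8–1.1 they may stay lodged, and below 0.8 they sink through, leaving holes slightly wider than themselves.

Count the spheres under dark-field illumination and protect the exposed backside oxide. Freshly combine water, 49% HF and 30% H2O2 at 160:320:1 by volume, which gives roughly 19 M HF. Apply 10–20 µL per chip for about 60 seconds, then rinse. Even a small skin exposure can be fatal, so full HF precautions are essential.

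Examine a trial chip by SEM, beginning with fields several micrometers wide. If there are slits, halve the peroxide without changing the HF and try again. Under differential interference contrast, a round through-pore shows a circular oxide undercut, usually 200–300 nm across. Trust this outline over occasional surface tracks. Count the undercuts, taking widths above 180 nm as a sign of open channels in this oxide thickness, and size the pores by TEM.

The peroxide guidance is qualitative and rests on 18 nm films at one HF level. Recalibrate on spare chips for weaker acid, different doping or another catalyst. It does not extend to bulk silicon, and 5 nm films tend to fragment.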